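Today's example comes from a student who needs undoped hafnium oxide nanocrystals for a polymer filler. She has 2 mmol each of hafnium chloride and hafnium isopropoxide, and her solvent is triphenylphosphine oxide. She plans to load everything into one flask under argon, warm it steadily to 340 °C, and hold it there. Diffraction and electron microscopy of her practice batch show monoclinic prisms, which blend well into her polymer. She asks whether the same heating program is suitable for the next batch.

The phase of hafnia can depend on the temperature at which its crystals first form. In trioctylphosphine oxide, or TOPO, a gradual ramp gives monoclinic rods, probably because nucleation starts on the way up. Anyone wanting tetragonal dots must drop the premixed solids into TOPO already at 340–390 °C. But look at her solvent. Triphenylphosphine oxide gives monoclinic prisms either way, and hot addition makes essentially no difference to their size or shape. Her ramp costs her nothing, so she should run the next batch as planned.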